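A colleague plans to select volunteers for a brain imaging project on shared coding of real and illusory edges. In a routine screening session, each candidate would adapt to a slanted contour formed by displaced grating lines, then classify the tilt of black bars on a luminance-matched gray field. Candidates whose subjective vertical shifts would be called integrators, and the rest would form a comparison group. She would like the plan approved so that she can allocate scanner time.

The adaptor is full of lines, while the screening bar has none around it. That change of background reduces transfer in human observers despite the matched luminance. People whose adaptation does carry over could therefore land in the comparison group, and the scans would compare wrongly labeled groups.

The screening needs a lined condition. She should reproduce the grating's orientation, line width, spacing and luminance without the displacement, set these continuous lines halfway between the adaptor's line positions, and overlay the black bar. Each candidate should complete this and the gray version in counterbalanced order, with an unadapted baseline for each. The score on each background is adapted minus baseline subjective vertical, which keeps an additive bias from the grating from counting as transfer.

She should compare the two scores within candidates and report both. Even the lined score will be much smaller than a bar-to-bar aftereffect, so her cutoff should not be borrowed from that task. Scanner time should be allocated after this revised screening, using the lined scores.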